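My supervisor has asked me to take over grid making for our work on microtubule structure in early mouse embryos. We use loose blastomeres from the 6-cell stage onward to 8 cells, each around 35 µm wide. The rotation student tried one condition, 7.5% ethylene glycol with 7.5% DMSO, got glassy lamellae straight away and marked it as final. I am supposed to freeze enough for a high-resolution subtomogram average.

Success on the first try only tells me that the dose was high enough. It is the amount for an entire embryo, and anything beyond what my cells require washes out contrast and makes subtomograms harder to align. Glassy ice can't warn me about that.

I need to work down until vitrification fails, then go back up one step. For blastomeres like these, I expect 2.33% of both agents to hold and 1.75% to fail. I'll confirm that boundary here, with a higher dose alongside and no cells touching, before freezing the big batch.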